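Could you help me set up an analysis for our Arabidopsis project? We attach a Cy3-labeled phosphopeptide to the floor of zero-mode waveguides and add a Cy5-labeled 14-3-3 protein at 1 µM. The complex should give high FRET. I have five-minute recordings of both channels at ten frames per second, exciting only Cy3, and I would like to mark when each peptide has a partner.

Build your calls around the donor dimming. At this concentration, expect some protein to adhere to the wells and give fluctuating acceptor light, even though you excite only Cy3. That raises ordinary FRET efficiency on empty peptides, so an efficiency cutoff would report false binding. Only protein on the peptide takes energy from its donor.

1. Correct the donor D and acceptor A for background and bleed-through. Plot them together. An acceptor that wanders while the donor holds steady indicates sticking. If the acceptor baselines are flat, a cutoff midway between the FRET states will do.
2. Mask donor blinks and everything after bleaching, since both would score as binding. Recognize them by the donor reaching background, below its bound level. Total intensity is a poor guide because stuck protein inflates it.
3. Find each peptide's unbound donor intensity, D0, from the median of its upper plateau. Avoid the brightest frame, which noise biases upward.
4. Calculate **M = A × (D − D0)²** frame by frame. This is the essential step: sticking leaves the squared factor near zero, while binding makes both factors large.
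5. Choose one threshold for each trace, between the baseline and the clearly anticorrelated events, and mark higher frames as bound. Try one eighth to one quarter of the bound level, staying above the noise. Never pool raw scores, because a well twice as bright scores eight times higher.
6. Overlay the calls on your waviest traces. The channels should step in opposite directions at both ends of each event.
7. Run a nonbinding mutant peptide with 1 µM labeled protein, which should give essentially no events. Buffer alone cannot test sticking.

These checks matter because the approach rests on example traces from one protein–RNA system. It needs a steady D0, can miss low-FRET complexes, and cannot provide distances.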